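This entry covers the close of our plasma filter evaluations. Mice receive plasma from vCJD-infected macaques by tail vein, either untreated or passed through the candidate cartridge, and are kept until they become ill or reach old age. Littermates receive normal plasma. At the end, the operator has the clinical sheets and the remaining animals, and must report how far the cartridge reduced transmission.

Negative brain and spleen blots arise both from uninfected mice and from atypical infections, which plasma favours. Blots alone can therefore flatter a cartridge.

1. Immunostain cervical, thoracic and lumbar cord for prion protein (PrP) in every mouse, because even healthy old survivors can have deposits only there. Count specific deposits as infection.
2. Mark unexplained neurological signs, or lesions exceeding those of control littermates, as suspected disease, because PrP-negative illness can transmit.
3. Report 1 − (filtered attack rate/unfiltered attack rate) for blot-positive, all infected, and infected plus suspected mice. Declining values suggest atypical breakthrough.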